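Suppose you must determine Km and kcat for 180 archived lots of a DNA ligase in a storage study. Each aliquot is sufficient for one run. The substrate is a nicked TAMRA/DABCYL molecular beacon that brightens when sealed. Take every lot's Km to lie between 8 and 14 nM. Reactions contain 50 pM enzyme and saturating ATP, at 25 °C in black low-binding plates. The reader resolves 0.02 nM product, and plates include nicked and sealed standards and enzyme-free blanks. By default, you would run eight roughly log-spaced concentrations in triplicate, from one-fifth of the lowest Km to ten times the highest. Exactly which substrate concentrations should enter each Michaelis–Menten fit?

Your default runs from 1.6 to 140 nM. Across the stated Km range, the bottom point gives 10–17% of maximum velocity and the top gives 91–95%, so both parameters are well bracketed for every lot. Since you cannot repeat a run, what matters is whether either end would give distorted rates.

At the bottom, 50 pM enzyme is about 3% of the substrate, and only a sixth or less of that enzyme is occupied. Binding therefore removes around 0.5% of the substrate, too little to require a tight-binding equation. Staying within 10% conversion gives you 0.16 nM product, eight times the reader's resolution, which is adequate for a slope fitted to multiple readings in triplicate. Average depletion over that window lowers the rate by only about 4%, and less at higher concentrations. Adsorption is limited by your low-binding plates.

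At the top, an extinction coefficient of roughly 100,000 per molar per centimeter and a path of half a centimeter give an absorbance near 0.007, so inner-filter losses are around 1%. The beacons are also much too dilute to quench one another appreciably. Residual fluorescence from unsealed substrate rises with concentration, but your blanks account for it, and the nicked and sealed standards give the net signal per ligation. Substrate inhibition is conceivable, but nothing you describe suggests it at ten to eighteen times Km, and trimming the top on speculation would weaken kcat. ATP consumption and pyrophosphate accumulation remain nanomolar and negligible.

Neither end carries enough risk of bias to warrant dropping or moving a point. Use 1.6, 3.0, 5.7, 11, 21, 39, 74 and 140 nM in triplicate, and enter all eight concentrations into the fit for every lot.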